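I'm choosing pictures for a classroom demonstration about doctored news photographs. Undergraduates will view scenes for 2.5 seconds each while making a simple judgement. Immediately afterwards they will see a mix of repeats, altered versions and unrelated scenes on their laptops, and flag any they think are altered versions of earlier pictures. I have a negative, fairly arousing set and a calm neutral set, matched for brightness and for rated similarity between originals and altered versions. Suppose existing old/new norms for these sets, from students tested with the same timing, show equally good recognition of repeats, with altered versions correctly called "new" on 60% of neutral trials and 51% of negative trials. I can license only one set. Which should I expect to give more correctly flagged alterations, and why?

The norms count how often students called an altered picture "new", and there are two quite different ways to earn that credit. A student may remember the original and notice the change, or may simply fail to connect the picture with anything seen before. Only the first would produce a flag in your demonstration. The second student would pass over it as an unrelated scene.

The "old" responses are mixed too. Some students really mistake the alteration for a repeat, while others recognise the scene, sense a difference, and choose "old" because it is the closer of two awkward options. Once asked to look for altered versions, that second group can score. So the nine-point neutral advantage need not mean better detection of changes.

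Brightness and rated similarity are matched, and the timing is the same, so I doubt any of those explains the gap. Equal recognition of repeats matters more, because it argues against neutral pictures simply being forgotten. But an exact repeat is a very strong cue. Two sets can tie on that and still differ in how readily a changed picture brings its original to mind.

That is where I expect arousal to help. A disturbing scene draws attention and has a memorable central event, which should survive alteration and prompt a comparison with the original. A changed calm scene more easily passes as just another street or room. This would yield fewer "new" responses for negative pictures, as in the norms, while giving more opportunities to flag them.

The real argument against this is that arousal can narrow attention and weaken memory for peripheral detail. That would hurt if the edits were mostly small background changes, but nothing you describe says they are.

I would license the negative set, expecting modestly more correctly flagged alterations. I am only moderately confident, perhaps two chances in three, because the norms never measured this judgement. Before paying, I would check in the previews that the alterations mostly involve the main subject.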